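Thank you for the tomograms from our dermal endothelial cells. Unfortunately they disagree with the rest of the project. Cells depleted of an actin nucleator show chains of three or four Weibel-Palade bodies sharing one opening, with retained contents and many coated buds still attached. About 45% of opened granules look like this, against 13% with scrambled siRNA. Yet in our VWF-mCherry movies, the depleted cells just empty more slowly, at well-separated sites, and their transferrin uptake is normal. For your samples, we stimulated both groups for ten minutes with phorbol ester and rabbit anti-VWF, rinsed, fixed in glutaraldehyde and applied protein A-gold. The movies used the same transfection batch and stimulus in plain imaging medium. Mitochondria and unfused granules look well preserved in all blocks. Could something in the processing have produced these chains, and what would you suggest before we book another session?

The likeliest cause is depletion combined with the anti-VWF present during stimulation, which the movies lacked. Either alone may do little, so your scrambled control doesn't exclude this. Together they trap VWF, which probably stalls clathrin-mediated retrieval and leaves the membrane receptive to further granules. That fits the attached buds, and a local stall could spare transferrin uptake. Processing is unlikely to create such chains, given the good preservation.

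Before booking, repeat the movies in both siRNA groups with anti-VWF at the same concentration, non-immune rabbit IgG or no antibody. Look for retained cargo and repeated fusion at one site, expecting lower counts than by EM because emptied granules become invisible.

Then prepare both groups with and without live antibody, marking opened granules with tannic acid at fixation or anti-VWF and gold afterwards, without permeabilising. Screen thin sections first. Judge the depletion from the antibody-free pair. If the excess chains persist there, the movies probably missed them, though they could still reflect impaired release or retrieval.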